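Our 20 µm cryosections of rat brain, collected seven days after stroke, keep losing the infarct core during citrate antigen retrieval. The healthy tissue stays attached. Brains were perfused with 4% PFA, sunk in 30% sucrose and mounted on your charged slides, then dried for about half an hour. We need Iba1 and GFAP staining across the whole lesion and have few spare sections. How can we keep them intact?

Skip the citrate retrieval. Iba1 and GFAP usually stain well in PFA-fixed cryosections without it, and the seven-day core is too necrotic to tolerate boiling, especially after such short drying.

1. Dry the slides overnight at room temperature, then for an hour at 37°C. Let frozen slides warm up before opening their box.
2. Post-fix in 4% PFA for 10 minutes and rinse in PBS.
3. Block for an hour in 5% normal serum with 0.2% Triton X-100.
4. Apply the primaries overnight at 4°C, starting around 1:500 for Iba1 and 1:1000 for GFAP.
5. Wash without shaking, adding buffer away from the lesion, and lower the coverslip gently.

Try this first on one section from the end of the lesion, or a practice brain. Ramified microglia in the opposite hemisphere show that Iba1 has worked. Expect a largely GFAP-negative core with a bright rim, and include a no-primary control if you can, because macrophages there autofluoresce.

If Iba1 is weak, extend the primary to 48 hours. Should you still need retrieval, use citrate at pH 6 in a 70°C water bath for 30 to 40 minutes and let the slides cool in it. Mount any new sections on gelatin and chrome alum subbed slides, since floating them risks losing the core too.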